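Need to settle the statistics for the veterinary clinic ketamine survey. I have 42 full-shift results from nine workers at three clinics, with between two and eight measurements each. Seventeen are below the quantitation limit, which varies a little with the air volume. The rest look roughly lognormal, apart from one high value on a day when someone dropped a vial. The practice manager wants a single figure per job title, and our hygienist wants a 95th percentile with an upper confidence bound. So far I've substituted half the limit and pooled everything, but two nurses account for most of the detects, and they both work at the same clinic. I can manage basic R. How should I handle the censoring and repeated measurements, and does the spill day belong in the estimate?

Fit a censored lognormal mixed model, since substitution distorts the spread and pooling overweights those two nurses. In brms, use log_conc | cens(censored) ~ job + clinic + (1 | worker), entering each nondetect at its own logged limit, marked "left". Use weakly informative priors and check their influence, because nine workers may not separate job from clinic.

Give the manager each job's arithmetic mean with an interval. For the hygienist, calculate exp(mu + 1.645 × total SD) per posterior draw, combining within-worker and between-worker variances. Report the median, with the 95th percentile of those draws as the upper bound. Expostats is a good browser alternative.

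Keep the spill, since dropped vials are part of the job, and show the estimate without it too. Check those nurses' tasks and ventilation regardless.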